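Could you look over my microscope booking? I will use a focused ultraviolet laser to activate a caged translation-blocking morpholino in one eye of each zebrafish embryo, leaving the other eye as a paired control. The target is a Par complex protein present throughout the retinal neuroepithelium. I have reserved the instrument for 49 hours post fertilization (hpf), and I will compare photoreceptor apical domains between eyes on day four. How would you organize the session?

The usual approach is to uncage just before differentiation, but that leaves the existing protein in place and tends to make both eyes look alike. A laser controls where the morpholino is released. It does not hasten target binding or protein decay, and the whole process can take nearly a day.

Move your main booking to 30 hpf, which is the onset of differentiation at 52 hpf minus a 22-hour lead. Even 42 hpf is likely to be too late. Layering is still ahead at 30 hpf, but it is largely spared, probably because the old protein lingers.

First calibrate the light by checking that uncaging at 5 hpf reproduces conventional knockdown. Then treat separate groups at 24, 30, 36 and 42 hpf, since the exact lag is poorly established. Stain some embryos at 52 hpf to see whether the treated eye has lost the protein. Adopt the latest time with a strong phenotype and orderly layers. Count photoreceptors in both eyes, and raise injected siblings without any irradiation to detect leakage.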